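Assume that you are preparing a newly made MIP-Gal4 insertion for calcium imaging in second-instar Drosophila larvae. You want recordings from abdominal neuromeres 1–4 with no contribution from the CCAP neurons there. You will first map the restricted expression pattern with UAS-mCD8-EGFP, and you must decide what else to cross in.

**Why not simply add CCAP-Gal80?** In wandering third instars, it leaves some MIP-Gal4-driven EGFP in those neurons, whereas Burs-Gal80 and Pburs-Gal80 suppress the label.

**Does that carry over to your larvae?** It is unconfirmed for other insertions and ages, but makes a bursicon line the place to start.

**What should you do?** Cross in Burs-Gal80 and stain second instars for EGFP and MIP, alongside Gal80-free controls. Adopt the line when those neurons lose EGFP but show MIP in all four segments, and your imaging targets stay green.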